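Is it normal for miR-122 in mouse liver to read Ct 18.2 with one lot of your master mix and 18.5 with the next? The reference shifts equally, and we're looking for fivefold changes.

Yes, that's normal. A 0.3 cycle shift is within ordinary variation between lots or runs. It amounts to about 1.2-fold before normalization, and because your reference moves equally, it cancels out in the delta Ct. A fivefold change is about 2.3 cycles, so you can carry on with the new lot.

Where possible, run samples you're comparing with the same lot, and keep each sample's miR-122 and reference reactions on the same plate. If the study spans both lots, include some of each experimental group in each and put an aliquot of one pooled liver cDNA on every plate, so any drift is easy to spot.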